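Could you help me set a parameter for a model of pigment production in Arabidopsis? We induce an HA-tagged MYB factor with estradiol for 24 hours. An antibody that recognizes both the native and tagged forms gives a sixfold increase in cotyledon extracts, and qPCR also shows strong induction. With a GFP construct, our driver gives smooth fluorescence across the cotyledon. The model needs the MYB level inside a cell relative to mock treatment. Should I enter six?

Enter six only after you have seen where the MYB protein accumulates. Smooth GFP establishes that the driver is active throughout, yet a different protein may build up in just a minority of cells. Extracts average this away, whether you assay RNA or protein. The evidence for such patchiness is narrow, so let your own seedlings decide.

1. Immunostain mock and induced cotyledons for HA, matching the age, dose and 24-hour exposure. Counterstain nuclei so that unlabeled cells enter the count.
2. Quantify each cell, subtracting background and avoiding saturation. A shared upward shift justifies using six.
3. Otherwise, use the mock samples to define a positive cell and obtain the positive fraction, f, per seedling.
4. Calculate the level in positive cells as 1 + 5/f. If half respond, that is elevenfold. This assumes unchanged negative cells and comparable cell sizes and baselines, so be cautious if staining follows cell type.
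5. Resample biological replicates and try other thresholds to get a range.

Finally, simulate positive and negative cells separately and combine their pigment outputs in proportion, since a nonlinear response cannot be predicted from an average input.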